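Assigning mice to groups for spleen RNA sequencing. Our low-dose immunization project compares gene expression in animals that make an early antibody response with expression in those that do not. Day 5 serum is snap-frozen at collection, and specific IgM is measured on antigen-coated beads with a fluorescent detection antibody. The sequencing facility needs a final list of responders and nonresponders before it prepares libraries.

1. Heat serum at 56°C for 30 minutes before diluting. Active complement can suppress signal severalfold, putting weak responders in the nonresponder group even when controls pass.
2. Start at 1:20, because further dilution will not uncover scarce IgM.
3. Define responders as exceeding the mean plus three standard deviations of about 25 identically heated negatives, because heating can raise background.
4. Before assigning groups, compare a subset with unheated aliquots, because findings elsewhere are mixed. Keep heating for all samples only if weak positives separate better from negatives.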